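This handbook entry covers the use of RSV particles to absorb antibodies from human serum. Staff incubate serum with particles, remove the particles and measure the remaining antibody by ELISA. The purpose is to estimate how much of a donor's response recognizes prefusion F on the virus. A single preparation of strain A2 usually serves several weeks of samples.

A hasty absorption with refrigerated, untreated virus would underestimate prefusion-specific antibody, because F can refold almost completely within three days.

1. Harvest cold at around 60 hours without sonicating, since sonicated stocks can start low.
2. Use the particles that day or fix them immediately, because refolding is irreversible.
3. Test formaldehyde around 0.016–0.18% for 12–24 hours at room temperature, since too little permits decay and too much destroys binding.
4. Choose the middle of the range retaining both AM22 and motavizumab binding, because these limits are provisional.
5. Store in high salt at −80 °C to limit refolding, and verify inactivation separately.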